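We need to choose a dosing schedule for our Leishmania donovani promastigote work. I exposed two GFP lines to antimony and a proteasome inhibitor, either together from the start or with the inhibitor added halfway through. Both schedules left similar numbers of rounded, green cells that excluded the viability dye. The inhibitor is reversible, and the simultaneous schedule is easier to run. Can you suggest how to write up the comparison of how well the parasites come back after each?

Most people would first divide each stained count by its antimony-only control and call the schedules equivalent. However, staining shows only intact membranes and leftover GFP. Quiescent cells may have both and be unable to resume division, even when the inhibitor binds reversibly. Similar staining can conceal very different recovery, and the line that stains better may recover worse.

Before writing, set up independent flasks for each line under each schedule and dose, plus antimony-only controls. Note absolute viable counts at washout, then transfer the cells to drug-free medium. Examine every flask weekly for swimming, multiplying promastigotes, and passage any positives to confirm them.

Your main result should be the number of flasks regrown by day 21 divided by the number followed, with a binomial confidence interval for each condition. Three or four flasks give only a rough estimate, so use more if the choice is close. Check that the controls recover, and hold negative flasks for at least five weeks. Report how long they stayed negative, without calling them sterile or extending the conclusion to intracellular amastigotes.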